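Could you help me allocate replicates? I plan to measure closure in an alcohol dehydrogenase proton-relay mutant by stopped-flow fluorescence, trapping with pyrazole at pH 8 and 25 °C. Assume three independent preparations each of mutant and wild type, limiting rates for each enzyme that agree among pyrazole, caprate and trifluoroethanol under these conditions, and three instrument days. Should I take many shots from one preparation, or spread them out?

Before dividing up shots, consider whether your mutation could affect the reaction that reports closure. When a perturbation slows the reporting step, replication only makes a wrong rate more precise. In relay mutants, proton loss after pyrazole binding can become limiting at any trap concentration, making closure appear too slow.

For that to happen, though, the trap's own chemistry has to set the pace. Your limiting rate is the same with a ligand that forms an adduct, one that merely deprotonates, and one that is already ionized. That agreement supports a shared step, so the pyrazole assay is adequate.

Go ahead with it, running one mutant and one wild-type preparation each day. Average about five shots per concentration, fit each preparation separately, and report the variation among preparations.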